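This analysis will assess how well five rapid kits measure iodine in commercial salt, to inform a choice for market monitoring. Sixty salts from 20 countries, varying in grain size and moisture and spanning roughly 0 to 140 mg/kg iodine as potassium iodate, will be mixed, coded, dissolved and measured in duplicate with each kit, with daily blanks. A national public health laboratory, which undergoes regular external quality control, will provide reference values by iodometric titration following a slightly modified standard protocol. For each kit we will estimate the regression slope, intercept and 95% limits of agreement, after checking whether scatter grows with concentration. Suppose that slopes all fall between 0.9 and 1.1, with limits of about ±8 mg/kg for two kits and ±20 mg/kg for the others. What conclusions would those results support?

Iodometric titration converts iodate to iodine with excess iodide in acid, then measures that iodine against standardised thiosulfate. The stoichiometry is fixed and the endpoint is clear. Because the salts are dissolved first, grain size has little influence on the reaction.

A bias peculiar to the reference laboratory would carry into every comparison, so its likely size matters. With this chemistry and regular external quality control, any such bias should be a few percent at most, or roughly 1 mg/kg in a salt containing 30 mg/kg. A slight protocol modification gives little reason to expect more. It would shift all five kits together and could not create the gap between ±8 and ±20 mg/kg. The titration can therefore serve as the reference.

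Slopes of 0.9 to 1.1 would show that all five kits have proportional bias within about 10%, and intercepts near zero would indicate little fixed offset. The limits of agreement would decide the choice. If scatter is constant, a salt containing 30 mg/kg would usually read 22 to 38 with the better two kits, but 10 to 50 with the others. If scatter grows with concentration, we will quote limits at the regulatory thresholds.

The results would support choosing between the two tighter kits on cost and ease of use for monitoring iodate-fortified salt, with readings within about 8 mg/kg of a legal limit confirmed by titration. The other three would suit only coarse screening.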